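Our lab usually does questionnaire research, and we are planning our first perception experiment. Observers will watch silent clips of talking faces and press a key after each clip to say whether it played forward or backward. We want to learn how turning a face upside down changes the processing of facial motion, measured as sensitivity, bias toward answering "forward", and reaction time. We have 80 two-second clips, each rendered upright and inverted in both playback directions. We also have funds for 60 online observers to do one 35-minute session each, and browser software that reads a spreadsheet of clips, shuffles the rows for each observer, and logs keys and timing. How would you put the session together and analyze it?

Showing all four versions of the 80 clips gives 320 trials. At about four seconds each, that takes 21 minutes, leaving room for instructions, practice and breaks. The easy design is therefore one shuffled spreadsheet, but the shuffle does more than remove order effects.

It also mixes upright faces with inverted ones, which will probably be harder. Observers must decide how natural the motion has to look before they answer "forward", and people are known to carry much the same standard across interleaved conditions, even visibly different ones. Inverted faces, looking odd beside upright ones, could then attract "backward" answers partly because of the mixture. Sensitivity should largely survive, but bias is one of your outcomes, and more observers would not remove that influence. Separate blocks would let people settle on a standard for each orientation.

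Reusing clips also teaches people their content, so an upright judgment might be remembered on an inverted trial. However, each clip appears equally often in both directions, and without feedback, recognition reveals little. That does not justify discarding three quarters of the trials. Browsers add timing delays, but these mostly cancel within observers. Waiting until the clip ends allows people to decide early, so reaction time will mean the delay after viewing, rather than total processing time.

The mixing is the risk I would design around, and I am fairly confident that blocking is worth the trouble. Run four blocks of 80 trials, each from its own shuffled sheet containing every clip once, half forward and half backward. Give thirty observers the order upright, inverted, inverted, upright, and give the others the opposite. Start with brief practice, keep the keys fixed, and give no feedback in the main task.

For each observer and orientation, count "forward" answers to forward clips as hits and to backward clips as false alarms. Calculate d-prime, criterion c and median correct reaction time, then compare orientations using paired tests with confidence intervals. Shuffle within blocks, and keep orientation blocked.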